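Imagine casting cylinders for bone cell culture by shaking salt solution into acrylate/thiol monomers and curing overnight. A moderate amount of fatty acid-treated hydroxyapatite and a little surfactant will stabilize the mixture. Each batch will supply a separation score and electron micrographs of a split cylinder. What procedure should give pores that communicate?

Each pore starts as a droplet. Communicating pores therefore require droplets that survive and walls that open, so both must be checked. On preliminary evidence, premixed surfactant fails the first requirement, and surfactant added after all the water fails the second. Shaking it in, diluted with monomer, just before the last water portion satisfies both, for reasons still unsettled. Since labs' results differ, vary only the timing across these three options, fixing dose, dilution and mixing. Choose the simplest that shows no separation and visible windows.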